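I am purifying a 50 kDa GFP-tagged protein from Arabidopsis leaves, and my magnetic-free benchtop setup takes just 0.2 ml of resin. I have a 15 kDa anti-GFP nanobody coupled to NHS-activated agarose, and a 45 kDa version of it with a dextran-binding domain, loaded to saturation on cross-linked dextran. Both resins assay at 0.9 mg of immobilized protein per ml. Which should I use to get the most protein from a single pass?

The usual first move is to pick the fusion, reasoning that equal protein loading plus better orientation must give more binding. But two thirds of your fusion's mass is anchor and linker, so count molecules first.

Divide mg/ml by the whole ligand's mass in kDa and multiply by 1,000. Your agarose carries 60 nmol/ml, while your dextran is full at 20.

Then multiply density by targets bound per ligand. A nanobody has one site, and reasonable opening guesses are 0.5 targets per coupled ligand and 0.75 per oriented ligand. That gives 30 against 15 nmol/ml, or 1.5 against 0.75 mg/ml of your protein. I would use the agarose. Your bed should saturate near 0.3 mg, so load about 0.24 mg of target to stay at 80%.

Those guesses are borrowed from limited streptavidin data, and coupling could harm your nanobody more. Overload each resin for 30 minutes and use GFP fluorescence to find input minus flow-through and washes. Check the eluted protein too, since strong binding does not ensure good recovery.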